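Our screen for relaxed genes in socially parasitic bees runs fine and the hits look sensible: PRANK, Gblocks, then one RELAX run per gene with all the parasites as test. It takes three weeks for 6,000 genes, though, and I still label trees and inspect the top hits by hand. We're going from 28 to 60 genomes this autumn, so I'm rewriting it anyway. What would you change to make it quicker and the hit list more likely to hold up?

I'd keep RELAX and rebuild around it in Snakemake or Nextflow, with one cluster job per gene. At two core-hours each, 6,000 genes take under three days on 200 cores. Time 100 genes first to find the bottleneck.

- Align proteins with MAFFT and back-translate, saving codon PRANK for rechecking hits. Replace Gblocks with HmmCleaner and light codon trimming, since column filters miss errors in single species.
- Prune one species tree per gene and label it with HyPhy's label-tree script. Label internal branches only within wholly parasitic clades.
- Screen with --models Minimal. Refit everything below about p = 0.05 with multiple starts and synonymous rate variation, and require a stable K and a genome-wide FDR below 5%.
- Retest hits, including intensified ones, for each origin of parasitism or major subclade with enough branches, since one lineage can drive a pooled K above one while another is relaxed. Use the same nonparasitic reference, with the other parasites in neither set, and correct for the extra tests. If directions conflict, report lineages separately. Dropping each origin in turn will show whether one drives the result.
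- Run the screen with matched nonparasitic relatives as test. Parasites' small populations can relax selection genome-wide, so also compare each hit with the overall K distribution.
- Automatically flag extreme K or omega values, long branches, possible paralogues and convergence warnings, then inspect only your final shortlist.

If compute is still limiting, prescreen with a two-ratio model, accepting that it will miss some genes. Before autumn, run the new pipeline on your 28 genomes, so you can separate the effects of new methods from those of new species.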